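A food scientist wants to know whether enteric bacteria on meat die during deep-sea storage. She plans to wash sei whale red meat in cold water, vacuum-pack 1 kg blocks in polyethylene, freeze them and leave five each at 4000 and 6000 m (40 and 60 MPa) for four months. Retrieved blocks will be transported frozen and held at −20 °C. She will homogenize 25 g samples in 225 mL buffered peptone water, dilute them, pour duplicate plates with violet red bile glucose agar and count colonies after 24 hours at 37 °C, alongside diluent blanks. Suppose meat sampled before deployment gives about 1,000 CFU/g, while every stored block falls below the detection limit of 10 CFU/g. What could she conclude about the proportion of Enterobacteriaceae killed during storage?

She could conclude that Enterobacteriaceae able to form colonies on this selective agar fell by more than 99%, but she could not conclude that more than 99% were killed.

A fall from 1,000 to below 10 CFU/g measures death only if survivors plate about as efficiently as the original cells. That is doubtful here. Freezing, thawing and months of cold under pressure can damage the outer membrane, which is what lets these bacteria tolerate the bile salts and crystal violet in the agar. Pouring warm agar adds another stress, and brief homogenization in peptone water allows little time for repair.

Pressures of 40–60 MPa are also far below the roughly 400–600 MPa used to pasteurize foods, so injured survivors are quite plausible. If 100 cells per gram survived and only 5% of them could grow on this agar, the expected count would be below detection despite 10% survival. The error overstates killing, and diluent blanks cannot reveal it. Such cells could recover when the meat warms.

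She should allow a few hours of repair on tryptone soya agar before overlaying with selective agar, or use a most-probable-number count with nonselective pre-enrichment. She also needs control blocks given the same freezing and thawing without deployment, since some of the loss may come from handling rather than seafloor storage.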